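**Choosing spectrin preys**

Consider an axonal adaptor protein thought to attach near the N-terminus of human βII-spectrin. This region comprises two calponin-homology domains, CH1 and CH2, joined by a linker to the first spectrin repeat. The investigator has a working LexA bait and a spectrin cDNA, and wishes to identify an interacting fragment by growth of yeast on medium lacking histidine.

Growth arises when the bait reaches an exposed site on the prey and switches on HIS3. Fragments cut between domains may keep that site suppressed, because in β-spectrin the first CH2 helix can inhibit binding even without CH1. Deleting it as well can convert marginal growth into vigorous growth. Therefore, begin one prey just after this helix and continue through the first repeat. Prepare a second that differs only by retaining the helix, confirm that both are expressed, and compare them over 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM.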